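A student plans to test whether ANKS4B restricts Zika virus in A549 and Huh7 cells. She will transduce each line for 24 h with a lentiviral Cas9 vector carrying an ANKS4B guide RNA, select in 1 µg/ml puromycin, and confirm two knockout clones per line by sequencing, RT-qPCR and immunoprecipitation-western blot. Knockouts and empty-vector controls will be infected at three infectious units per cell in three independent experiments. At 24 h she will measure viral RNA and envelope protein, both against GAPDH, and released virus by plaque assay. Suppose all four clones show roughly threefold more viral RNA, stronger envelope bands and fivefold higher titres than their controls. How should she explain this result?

If I imagine this conclusion later proving wrong, with every check having passed, I end up at the making of the clones. Sequencing, RT-qPCR and the blot show that ANKS4B is gone, but they cannot show that its loss is what helped the virus.

Could lentiviral insertion or clonal quirks be responsible? Individual clones, especially of Huh7, can differ severalfold in viral permissiveness, so one clone would not persuade me. But independent clones have different insertion sites and different quirks, and here all four would have to shift in the same direction by a similar amount in two unrelated lines. An unusually resistant control could mimic that, but it would have to happen in both lines. I think that is unlikely.

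The guide is the one thing all four share that the empty vector lacks, so a recurrent off-target cut is the alternative her controls really cannot see. It would have to occur efficiently in all four clones, disrupt a functional sequence, and happen to increase Zika replication. With a reasonably specific guide, that is possible but much less likely than an effect of the confirmed knockout. Restoring guide-resistant ANKS4B would test it directly.

I also wonder whether a drop in GAPDH could inflate the RNA and envelope signals. It would need to be about threefold, and it would not explain the higher plaque titres, which do not depend on that normalisation.

She should explain the result as evidence that ANKS4B restricts Zika virus in both A549 and Huh7 cells, since its loss increases viral RNA, protein and infectious output. The data do not identify the affected step or mechanism, and the difference between threefold and fivefold is too small to establish a separate effect on assembly or release. Rescue or a second guide would strengthen the attribution, and I would expect either to confirm it.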